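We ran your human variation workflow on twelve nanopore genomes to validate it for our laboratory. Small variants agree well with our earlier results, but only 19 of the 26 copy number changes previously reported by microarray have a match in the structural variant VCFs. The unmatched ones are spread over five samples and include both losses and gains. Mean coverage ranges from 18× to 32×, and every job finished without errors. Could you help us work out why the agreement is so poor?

The likeliest explanation is that the SV VCF is the wrong output for some of these events. It comes from Sniffles2, which relies on reads crossing breakpoints. Many array CNVs end in long segmental duplications where reads cannot be placed uniquely. Sniffles can also discard real events over 50 kb when uneven coverage makes them fail its depth filter. Both kinds are better detected by a depth-based caller. Assuming you ran wf-human-variation, that is a separate analysis enabled with `--cnv`. Check whether you have its output, and if not, rerun from the existing BAMs with that option. Your coverage should be adequate for large, nonmosaic changes.

The next possibility is the comparison itself. Confirm that both sets use the same genome build, since older array reports are often on GRCh37. Array boundaries are only as precise as the probe spacing, so start with 50% reciprocal overlap and review near misses by hand. One event may be split across several calls, and a gain may appear as an insertion or a pair of breakends. Also check whether a target BED or filter removed anything.

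To tell these apart quickly, plot normalised depth across each of the seven regions with generous flanks, using mosdepth bins of 1 to 10 kb. Expect about half the normal depth for a heterozygous loss and 1.5 times for a single-copy gain. A clear shift means the data contain the event and the calling or matching missed it. The default CNV caller, Spectre, is aimed at events above roughly 100 kb, so inspect smaller ones in IGV. An intermediate shift suggests mosaicism, which may need deeper sequencing.

For missed events with a clear shift, rerun Sniffles with `--long-del-coverage 1.5 --long-dup-coverage 1.1`. This can recover deletions, but large gains may stay uncalled or come out far too big, so rely on depth for those. These settings are permissive and their effect may vary by version, so test them on all 26 changes and accept new calls only where the boundaries match the depth shift and junction reads.

Where depth is flat, verify sample identity, review the original probe data, and settle the disagreement by MLPA or ddPCR. For the validation, score the SV and CNV outputs together and report sensitivity by size and type.

If any remain unexplained, please send us the workflow version, launch command, and the seven regions with their build, array copy number and depth plots.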